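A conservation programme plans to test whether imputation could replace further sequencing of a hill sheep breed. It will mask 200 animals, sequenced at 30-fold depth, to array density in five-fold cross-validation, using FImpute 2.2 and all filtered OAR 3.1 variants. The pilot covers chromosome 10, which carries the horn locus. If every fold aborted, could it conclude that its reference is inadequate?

Shallow sequencing would ordinarily be suspected, but 30-fold depth is ample. Notice instead that all five trials share one layout of known and unknown positions. A spot with too many unknowns for its few anchors can defeat every repeat, whichever individuals are used.

In this pilot, 70–74 Mb is packed with sequence variants and poorly covered by markers, probably reflecting duplication, misassembly or extreme diversity. It alone can make FImpute abort the chromosome, so the programme might reject a perfectly serviceable reference.

No verdict is justified until that interval is removed from the reference, targets and map, the indices are renumbered, and the folds are rerun. Completion would implicate the block. Before any run, the programme should also compare variant and marker counts in 1-Mb windows with chromosome medians. It should exclude similar blocks only when they halt the software, flag the rest, and judge accuracy window by window, distrusting those with correlations below about 0.7.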